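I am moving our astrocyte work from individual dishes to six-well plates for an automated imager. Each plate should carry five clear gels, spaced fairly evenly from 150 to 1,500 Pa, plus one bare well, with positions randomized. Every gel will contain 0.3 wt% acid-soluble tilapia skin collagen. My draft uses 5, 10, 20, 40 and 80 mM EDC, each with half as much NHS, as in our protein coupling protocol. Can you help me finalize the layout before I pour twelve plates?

Cut the NHS to one tenth of the EDC, mole for mole, in every gel. At one half, stiffness does not follow dose regularly enough to give evenly spaced levels. Replace the doubling series too, because its 5 and 10 mM wells will not hold stable gels.

Use final EDC/NHS concentrations of 22/2.2, 37/3.7, 53/5.3, 77/7.7 and 100/10 mM. These should give roughly 150, 500, 800, 1,150 and 1,500 Pa, although the middle three are interpolated estimates. Higher doses bring you to a plateau, with little gain and no softening.

Keep the collagen at pH 3 and dissolve the reagents in water with NaCl, matching the salt across wells. Add no neutralizing buffer, since it encourages fibrils that would cloud your images. Mix ice-cold, spin briefly in the cold, and promptly dispense 2 mL into each well, which is about 35 mm wide. Leave overnight at 25 °C, then give six 40-minute PBS washes.

Before committing twelve plates, check spare 22, 50 and 100 mM gels by rheometry at 37 °C and adjust the doses for your collagen.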